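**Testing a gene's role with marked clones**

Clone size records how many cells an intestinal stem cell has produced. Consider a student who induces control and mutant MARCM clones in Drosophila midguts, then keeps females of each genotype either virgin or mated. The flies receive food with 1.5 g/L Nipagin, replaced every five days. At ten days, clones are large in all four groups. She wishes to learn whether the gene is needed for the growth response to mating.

Two of the four groups spend five days at a time on food without larvae. Such virgin vials can acquire a microbial slime despite preservative, probably because nothing churns the surface. Microbial stress can increase stem cell division severalfold, so virgin clones may grow as large as mated ones. A routine test for an interaction between genotype and mating would then mislead, because even the control genotype would appear unresponsive.

The student should first keep virgins at the same density and temperature and inspect their food daily for a mucous sheen. If it develops, she should raise Nipagin to about 3 g/L in all four groups, equalise the solvent, and replace vials at least every second day. She should record each surface and decide in advance to exclude slimy vials.

The higher dose has not been established by controlled comparison, and it may alter the microbiota. She must confirm that it prevents film without reducing survival or fecundity. Running the old conditions in parallel tests the explanation: smaller virgin clones and a restored mating response in controls would implicate husbandry. Only then can the mutant be judged.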